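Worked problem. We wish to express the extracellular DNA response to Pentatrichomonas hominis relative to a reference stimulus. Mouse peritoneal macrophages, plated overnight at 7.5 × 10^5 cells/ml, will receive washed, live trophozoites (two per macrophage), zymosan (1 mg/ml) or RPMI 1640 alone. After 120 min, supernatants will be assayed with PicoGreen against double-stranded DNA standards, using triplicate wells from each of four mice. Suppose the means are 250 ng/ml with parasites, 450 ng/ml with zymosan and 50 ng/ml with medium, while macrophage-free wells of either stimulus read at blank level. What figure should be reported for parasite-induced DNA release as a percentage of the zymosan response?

Report parasite-induced DNA release as 50% of the zymosan response.

Both stimulated readings include DNA that the macrophages release in medium alone, so subtract that baseline from each. The parasite response is 250 − 50 = 200 ng/ml, and the zymosan response is 450 − 50 = 400 ng/ml. The relative response is therefore 100 × 200/400 = 50%. Dividing the raw readings would give about 56%, which wrongly credits spontaneous release to the stimuli. No further subtraction is needed, because neither stimulus gives a signal on its own.

PicoGreen cannot distinguish mouse DNA from parasite DNA, so it is reasonable to ask whether trophozoites killed by the macrophages could supply the signal. There are 1.5 × 10^6 trophozoites per ml. At a rough allowance of 0.1 to 0.2 pg of DNA each, they hold about 150 to 300 ng/ml in total. Most or all of them would have to lyse within two hours and spill their DNA into the medium to explain the increase. That is unlikely, particularly as ingested parasites are digested inside the cell. The macrophages, at roughly 6 pg each, hold about 4,500 ng/ml, so release of only 4 to 5% of their DNA is enough.

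For the final analysis, average the triplicate wells for each mouse, calculate the percentage using that mouse's own medium and zymosan values, and give the mean and spread with n = 4. On the means supplied, P. hominis induced 200 ng/ml of extracellular DNA above baseline at 120 min, or 50% of the response to 1 mg/ml zymosan.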